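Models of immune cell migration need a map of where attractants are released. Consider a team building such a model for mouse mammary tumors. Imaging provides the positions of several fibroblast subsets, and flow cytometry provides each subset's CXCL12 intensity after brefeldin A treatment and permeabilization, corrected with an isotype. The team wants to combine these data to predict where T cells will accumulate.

The prediction depends first on which subsets are entered as sources. Permeabilized intensity includes CXCL12 held on the cell exterior, which persists through brefeldin A treatment and survives isotype correction. Using it directly may place a source where cells mainly collect chemokine, distorting the predicted gradients. The surface share can be more than half, although evidence across tissues is sparse and it should be measured locally.

Divide fresh digests in two. Label one part for CXCL12 while the cells are chilled and unfixed, then fix and permeabilize it. Label the other after permeabilization, keeping antibody, dose and instrument settings constant. Correct each median with its own background control. For every subset, total minus surface approximates the internal pool, although it is not a secretion rate.

Enter a subset as a source only when RNA measurements corroborate that pool, since uptake also puts protein inside cells. Assess tumor and endothelial cells in the same way. Treat surface-dominated, transcript-poor subsets as probable binding sites, and test whether allowing them a little production changes the prediction.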